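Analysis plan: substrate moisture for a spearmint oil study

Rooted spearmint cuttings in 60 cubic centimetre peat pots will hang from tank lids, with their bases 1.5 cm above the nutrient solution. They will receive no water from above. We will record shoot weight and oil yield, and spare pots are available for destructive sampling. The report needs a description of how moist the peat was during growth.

The natural first choice is to average a few random pots, expecting all to be dry. That mean could describe almost none of them. Peat may fall below 30% water by volume before roots cross the gap, yet as few as three roots clinging together can wick enough solution to keep it above 70%.

We will therefore record gap and pot height, then score each pot as having no roots in solution, separate roots, or a continuous wet bundle. Scoring will be done in place, since lifting draws roots together.

Each class will be sampled shortly after transplanting and after establishment. Percent water will be calculated as 100 × grams lost on oven drying / 60. We will report frequency, moisture and shoot weight by class, stating which pots had a capillary connection. Weight differences could reflect either poor aeration or peat compaction.

The expected percentages rest on limited observations in another crop. To check the mechanism in mint, we will part several bundles and see whether those pots dry relative to undisturbed neighbours.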